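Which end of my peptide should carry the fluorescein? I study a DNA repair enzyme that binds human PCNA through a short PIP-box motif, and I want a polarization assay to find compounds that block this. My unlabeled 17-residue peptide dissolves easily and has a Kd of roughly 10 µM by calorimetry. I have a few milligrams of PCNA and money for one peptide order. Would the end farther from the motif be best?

I would put the dye on a different peptide. With 1 µM binding sites, only about 9% of yours would be bound. Adding protein consumes your stock and makes inhibitors look weaker. A dye can also make a soluble peptide insoluble, even when placed far from the motif.

1. List partners that use the same site. Look for shared key residues, interchangeable motifs, and pocket mutations that disrupt both interactions. For PCNA, p21 is a strong candidate because its PIP-box peptide binds much more tightly than yours.

2. Label the tightest binder likely to remain soluble, keeping fragment boundaries already shown to bind. Order your repair peptide unlabeled, and treat a labeled version as an optional extra.

3. Check tracer solubility, then titrate protein to measure Kd. Use a construct whose site is exposed.

4. Set total protein, counted as binding sites, to P = Kd × f/(1 − f) + f × L. Here L is total tracer and f is the fraction bound, about 0.5. If Kd were 100 nM with 20 nM tracer, you would use 110 nM.

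5. Titrate your unlabeled peptide to roughly twenty times its expected inhibition constant, about 200 µM here. Require a sigmoidal fall toward free-tracer polarization. This tests the substitute tracer and establishes your positive control. Fit the full competitive equilibrium, because IC50 overstates the inhibition constant.

6. Check both affinities without labels, for instance by calorimetry. Methods can disagree severalfold, so take working concentrations from your polarization curve and revalidate them in plates with DMSO.

7. Confirm hits against the repair enzyme by pull-down. Competition shows mutually exclusive binding without proving identical contacts. Hits may block p21 too, and compounds selective for your enzyme may be missed.

Direct labeling remains reasonable when the labeled peptide is soluble and binds tightly, or when no competitor exists.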